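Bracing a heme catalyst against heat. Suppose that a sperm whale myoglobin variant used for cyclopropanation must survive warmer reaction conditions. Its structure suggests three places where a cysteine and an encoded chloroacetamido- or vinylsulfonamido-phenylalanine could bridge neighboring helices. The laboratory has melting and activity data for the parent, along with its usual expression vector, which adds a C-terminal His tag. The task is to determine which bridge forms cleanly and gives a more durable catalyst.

Express the variants without a tag and purify them by cation exchange. Although the usual vector makes amber-truncated chains easy to remove, His tagging with nickel purification can yield dimers and oligomers even where a staple fits well. The mechanism is unknown and the evidence is narrow, so preparing one variant both ways is a useful check.

Lyse the cells in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, where thiol reactions should be slow. Apply the clarified extract to SP Sepharose Fast Flow and raise the NaCl linearly to 500 mM over 60 minutes at 1 mL/min. Concentrate the full-length fractions with a 10 kDa filter and hold them overnight near pH 8.5 to promote stapling. Transfer the protein into 50 mM potassium phosphate, pH 7.0.

Only then should the positions be compared. Estimate stapled, open and dimeric protein on a gel beside the parent, and remove residual dimer on Superdex 75. Measure melting temperature, heme retention and catalysis. Where vinylsulfonamide closes incompletely, try chloroacetamide before relocating the bridge.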